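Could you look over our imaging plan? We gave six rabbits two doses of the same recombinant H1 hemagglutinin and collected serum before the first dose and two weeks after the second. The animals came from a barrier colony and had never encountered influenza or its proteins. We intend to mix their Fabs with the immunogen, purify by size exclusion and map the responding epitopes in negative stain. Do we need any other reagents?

Your immunogen is enough. Older hemagglutinins earn a place when a vaccine may recall memory formed against a related strain, since those Fabs can drop off the vaccine protein while remaining visible on the earlier one. Your rabbits had no previous influenza exposure and received an identical protein twice, so there is no earlier strain for their antibodies to favor.

Go ahead and complex each bleed separately with that H1, purify, and stain promptly on a consistent schedule. Compare each animal's maps and report the sites that emerged after immunization.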